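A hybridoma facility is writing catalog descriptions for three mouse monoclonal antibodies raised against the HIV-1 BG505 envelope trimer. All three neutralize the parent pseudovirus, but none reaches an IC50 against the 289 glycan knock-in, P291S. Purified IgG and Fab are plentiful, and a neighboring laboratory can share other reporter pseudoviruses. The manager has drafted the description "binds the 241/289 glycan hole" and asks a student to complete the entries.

**1. Do the measurements justify that description?**

They do not. Antibodies to the adjacent C3/V4 surface can also fail completely against P291S, through glycan obstruction or loss of the proline. For now, each entry should read "P291S-sensitive, epitope unresolved."

**2. What should the student measure next?**

Titrate each antibody against the parent, individual 241, 289 and 465 knock-ins, single deletions of glycans 339, 363 and 392, and changes at 357–360 and 396. Include known hole antibodies and a broadly neutralizing control. Calculate 100 × parent IC50 / mutant IC50, counting values under 50% as losses.

**3. Which patterns support which descriptions?**

A 241 loss that largely spares the C3/V4 mutants suggests the hole, pending exclusion of fusion-peptide binding. Losses at 357–360 or 396 fit either C3 epitope. Accompanying 339/392 dependence, with 241 unaffected, suggests C3/V4. Accompanying 465 loss, with 241 and 289 tolerated, suggests C3/465, although this discriminator remains unproven. Some mouse antibodies spanning C3/V4/V5 barely need glycans 339/392, so compare negative-stain Fab footprints with references before finalizing the catalog.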